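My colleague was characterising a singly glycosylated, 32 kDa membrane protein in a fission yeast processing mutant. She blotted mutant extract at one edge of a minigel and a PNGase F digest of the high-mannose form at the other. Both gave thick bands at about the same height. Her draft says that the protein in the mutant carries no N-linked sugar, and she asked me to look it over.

Rerun the blot with an Endo H digest of the high-mannose form on one side of the PNGase F digest and the mutant on the other. Take both reactions to completion, and reduce loading until the bands are thin and equally intense.

The extra lane tests whether the gel could have revealed a remaining sugar, which thick bands in distant lanes cannot establish. Endo H leaves a single GlcNAc. Although that is only 0.2 kDa, it can place a membrane protein of this size perceptibly above the PNGase F product, because mass is only one influence on mobility. The aspartate created by PNGase F may contribute as well.

This behaviour is not widely documented, so confirm that the gap appears on repeat runs. If it does, a mutant band level with the PNGase F product supports the draft, and one slightly above suggests a trimmed remnant. If the digests run together, the draft should say that the blot cannot distinguish extensive trimming from absence, and leave that distinction to mass spectrometry.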